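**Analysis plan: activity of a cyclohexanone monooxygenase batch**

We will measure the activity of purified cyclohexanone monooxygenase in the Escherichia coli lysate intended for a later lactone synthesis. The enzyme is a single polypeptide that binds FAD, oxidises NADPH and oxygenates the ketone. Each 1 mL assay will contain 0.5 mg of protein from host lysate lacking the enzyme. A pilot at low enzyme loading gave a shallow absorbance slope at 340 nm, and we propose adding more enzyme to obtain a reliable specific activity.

Adding more oxygenase can lower the total rate when a multicomponent enzyme relies on lysate for separate partner proteins, probably because the surplus ties them up. This enzyme performs its whole cycle on one polypeptide and takes electrons directly from NADPH. It has no partners to compete for, so we will increase the dose as proposed, with no limit on its ratio to lysate protein.

1. We will measure the stock's protein concentration and keep lysate, buffer, temperature and final volume constant across cuvettes.

2. We will use air-saturated buffer with the same NADPH and cyclohexanone concentrations throughout, checking that the starting absorbance lies within the instrument's linear range.

3. We will test the pilot dose and two, four and eight times that amount, each in triplicate, starting the reactions with cyclohexanone.

4. For each dose, a matching cuvette without ketone will measure background NADPH oxidation. Lysate without enzyme, run with and without ketone, will reveal any additional consumption by host ketone reductases. We will subtract both contributions.

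5. We will fit the initial straight portion of each trace. If a reaction is too fast to capture that portion, we will repeat it with less enzyme.

6. For a 1 cm path, the rate in µmol/min equals the corrected absorbance decrease per minute, divided by 6.22 and multiplied by the volume in mL.

7. We will plot rate against milligrams of enzyme and report the slope of the proportional region, with its confidence interval, as specific activity under these conditions. The interval will describe assay precision for this batch.

8. We will measure lactone by gas chromatography at one dose to confirm that NADPH consumption reflects product formation.

The routine assay will use a dose that gives a straight initial trace well above background.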